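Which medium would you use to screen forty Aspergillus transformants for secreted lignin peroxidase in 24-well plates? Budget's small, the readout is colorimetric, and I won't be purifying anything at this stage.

I'd use Aspergillus minimal medium with 5% maltose, buffered at pH 6 with 100 mM MES or cheaper phosphate, and supplemented with hemin and soy protein. That assumes a glaA or amyB promoter; use glucose for gpdA. It's cheap and pale, whereas yeast extract and other rich ingredients can interfere with peroxidase assays.

- Include the usual nitrate salts and trace elements, plus about 100 mg/L hemin from a fresh stock in dilute NaOH.
- Add 5 g/L soy protein from an autoclaved 50 g/L stock. Heme-free protein can raise manganese peroxidase titres in A. niger even when hemin doesn't. That varies between systems and may not carry over to your enzyme, so check your best clones with and without it.
- Inoculate 1 mL per standard well, or 3 mL per deep well, with about a million spores per mL. Grow at 28 to 30 °C under a breathable seal in a humid box, and sample on days 3 and 5.
- Run duplicates, with the parent strain and uninoculated medium on every plate. That fits on four plates.
- Assay cleared supernatant with 0.5 mM ABTS and 0.1 mM hydrogen peroxide in tartrate at pH 3, reading at 420 nm. Include blanks without peroxide to catch oxidase activity and protein haze.

If everything is negative, try 7.5 g/L skim milk in place of soy, or 5 g/L filter-sterilized hemoglobin, though that raises the background. If growth is poor, add 0.1% casamino acids.

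ABTS is sensitive but not specific, so regrow your best five in flasks and confirm with veratryl alcohol at 310 nm. Lignin peroxidase often expresses weakly in Aspergillus, so keep even faint, reproducible positives.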